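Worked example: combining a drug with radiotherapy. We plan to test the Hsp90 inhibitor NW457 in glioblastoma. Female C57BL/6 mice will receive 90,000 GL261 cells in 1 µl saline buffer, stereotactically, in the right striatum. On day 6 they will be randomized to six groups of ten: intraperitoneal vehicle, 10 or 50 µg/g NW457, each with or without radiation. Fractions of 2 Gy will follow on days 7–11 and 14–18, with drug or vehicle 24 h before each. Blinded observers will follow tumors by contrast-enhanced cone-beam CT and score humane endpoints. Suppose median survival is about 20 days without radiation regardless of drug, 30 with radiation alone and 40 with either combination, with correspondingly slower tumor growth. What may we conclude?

Engraftment varies, so could the combination groups simply have started with smaller tumors? Randomization after implantation leaves only chance imbalance, which ten mice per group reduces. Luck would have to favor both combination groups by about ten days, while leaving all three unirradiated groups alike. That is implausible, and blinded imaging agrees with survival.

The drug alone adds nothing, radiation adds about ten days, and the combination adds about twenty. Subject to a log-rank comparison with radiation alone, we conclude that NW457 enhances radiotherapy in this model, slowing growth and extending median survival by a further third, with no evident advantage of 50 over 10 µg/g.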